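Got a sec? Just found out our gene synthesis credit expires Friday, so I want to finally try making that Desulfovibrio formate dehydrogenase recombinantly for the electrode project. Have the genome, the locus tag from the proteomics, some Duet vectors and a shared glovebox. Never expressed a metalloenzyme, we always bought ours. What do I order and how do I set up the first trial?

I'd plan to express it in Desulfovibrio vulgaris Hildenborough, because E. coli often makes these enzymes without a working molybdenum or tungsten cofactor. Before Friday, ask a lab that does this, such as Inês Pereira's, for their vector, deletion strain and ideally some control enzyme.

First check your locus for partner subunits, a Tat signal and an in-frame TGA encoding selenocysteine, which annotations often mistake for a stop. Order the structural genes with native codons and signal peptides, copying that lab's Strep tag placement.

If credit remains, buy an E. coli version for your Duets, plus fdhD and any neighbouring chaperone. E. coli is unlikely to read the native selenocysteine signal, so substitute cysteine, accepting much lower activity, and remove the export signals.

For that trial, grow MC4100(DE3) or a similar K-12 strain anaerobically, since BL21(DE3) handles molybdenum poorly. Use 250 mL buffered LB with 0.5% glycerol, 40 mM fumarate, 0.2 mM ferric citrate and 0.1 mM molybdate or tungstate, matching the closest characterised homologue. Induce at OD 0.4 with 0.1 mM IPTG overnight at 20°C.

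Lyse in the glovebox and follow reduction of 2 mM benzyl viologen with 20 mM formate after DTT preincubation. Include empty vector, because E. coli has its own formate dehydrogenases. If expression fails, purify from your original strain, as electrodes need only micrograms.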